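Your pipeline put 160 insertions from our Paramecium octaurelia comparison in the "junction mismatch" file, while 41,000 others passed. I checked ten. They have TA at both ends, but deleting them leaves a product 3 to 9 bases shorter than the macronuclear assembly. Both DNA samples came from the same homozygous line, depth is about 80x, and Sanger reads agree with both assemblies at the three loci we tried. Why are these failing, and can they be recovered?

Most should be recoverable. Given your Sanger results, these are probably pairs of IESs, merged because the retained spacer between them is too short to anchor the alignment. Cutting between the outermost TAs also removes that spacer and one retained TA, so spacers of 1 to 7 bases would explain your shortfall.

To check, find where the missing MAC bases occur in your ten germline intervals:

1. If they sit inside, look for TA, spacer, TA matching the MAC junction. Split the call there into two TA-bounded elements, each at least about 26 bp long, counting one TA. Their lengths must sum to the net insertion length.
2. If they sit at an edge, the call probably used a TA just outside the true boundary. Move that end inward to the TA that restores the MAC sequence, allowing for both ends needing adjustment.

To handle all 160, rule out a single deletion by trying every TA pair within about 15 bases of the current ends, then try two deletions for those still failing. Accept only solutions that reproduce the MAC exactly, leaving one TA per junction, and flag ties, since such short matches often occur by chance.

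Confirm splits with germline reads spanning the spacer and outer junctions, and record each as two IESs. Check the revised junctions against the MAC reads, which will also reveal any loci using alternative boundaries. Keep the remainder labelled as unresolved, and send us those alignments. Avoid relaxing the junction check, as it is catching real discrepancies.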